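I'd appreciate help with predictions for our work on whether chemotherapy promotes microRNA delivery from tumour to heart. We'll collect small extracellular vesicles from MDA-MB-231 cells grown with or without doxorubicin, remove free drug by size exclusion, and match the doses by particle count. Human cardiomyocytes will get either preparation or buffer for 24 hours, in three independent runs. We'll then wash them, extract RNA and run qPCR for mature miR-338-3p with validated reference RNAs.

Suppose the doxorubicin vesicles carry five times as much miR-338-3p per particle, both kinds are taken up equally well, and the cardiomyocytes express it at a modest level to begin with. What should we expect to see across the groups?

Each well's signal is the cardiomyocytes' own miR-338-3p plus whatever the vesicles add. With equal dose and uptake, the added portion should be five times larger for doxorubicin vesicles, but the shared baseline does not cancel in the ratio. For illustration, if control vesicles add 20% of baseline, buffer, control and doxorubicin groups would read 1, 1.2 and 2. Vesicles typically average well under one copy of a given microRNA each, so the increments could be smaller.

The preparations also differ in other cargo, including any enclosed doxorubicin that survives size exclusion. Could that switch on the cells' own miR-338, which mature-strand qPCR would count as delivery? It is possible, but carried-over drug should be greatly diluted, and any general response to vesicles would be shared by both preparations. To account for the difference, the remaining cargo would have to induce this particular microRNA substantially, and nothing here suggests that. Greater delivery is the simpler explanation given the measured enrichment.

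Vesicles stuck to the surface after washing could inflate the signal, but should do so in proportion to their cargo, leaving the ranking intact.

Expect the highest miR-338-3p with doxorubicin vesicles, a smaller rise with control vesicles that may be indistinguishable from buffer, and the lowest level with buffer. The difference between vesicle groups should be less than fivefold, approaching that only if delivery swamps the baseline. Measuring pri-miR-338 in the same RNA is a cheap way to support transfer, and I would expect it to stay flat.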